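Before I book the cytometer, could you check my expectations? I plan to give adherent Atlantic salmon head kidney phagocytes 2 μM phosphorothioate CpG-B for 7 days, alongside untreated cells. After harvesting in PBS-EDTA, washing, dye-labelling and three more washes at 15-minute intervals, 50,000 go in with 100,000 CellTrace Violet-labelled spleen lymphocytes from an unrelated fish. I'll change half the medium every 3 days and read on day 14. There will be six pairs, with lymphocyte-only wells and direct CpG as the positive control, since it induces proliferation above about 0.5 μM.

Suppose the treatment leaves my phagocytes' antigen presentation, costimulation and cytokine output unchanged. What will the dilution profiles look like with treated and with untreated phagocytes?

The main way the treated wells could differ under your assumption is by carrying CpG into the coculture. Phosphorothioate DNA is stable, sticks to cells and can stimulate salmon B cells directly, so it is worth doing the arithmetic. Free CpG needs only a fourfold dilution to fall to your 0.5 μM threshold. Four washes, even at a modest tenfold each, take it to about 0.2 nM before plating.

Cell-associated CpG survives washing better, but there are few cells to carry it. Assuming a 200 μL well, reaching 0.5 μM takes 100 pmol. Your 50,000 phagocytes occupy roughly 50 nL, so even if they concentrated CpG a hundredfold over the treatment medium and released all of it, they would supply only about 50 nM. The spaced washes remove some of the readily released material, and medium changes dilute it further. Local transfer between touching cells is possible, but is unlikely to bridge that gap for an appreciable share of the lymphocytes.

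The other consideration is that fish mixed leukocyte responses can be weak and variable, and survival over 14 days may be limited. That affects both arms, but gate on live cells and exclude the labelled phagocytes so that they do not pass for Violet-dim, divided lymphocytes.

I would expect essentially overlapping profiles with treated and untreated phagocytes within each pair. Both should show a large undivided peak and probably a modest tail of divided cells from the allogeneic response, with its size varying between pairs. Lymphocyte-only wells should remain mostly undivided, while direct CpG should give clear dilution. Carryover is unlikely to create a false enhancement with this protocol, so you can book the cytometer as planned.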